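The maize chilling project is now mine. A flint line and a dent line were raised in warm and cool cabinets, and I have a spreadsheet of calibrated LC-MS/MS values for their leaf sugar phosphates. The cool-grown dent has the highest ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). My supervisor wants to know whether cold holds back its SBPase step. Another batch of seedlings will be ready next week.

My worry is the numerator. In maize, the bulk of that peak can be a bystander, either non-cycling SBP or a mimic, however good the calibration. I have no grounds for thinking it is equal across lines or temperatures.

So next week's seedlings get ¹³CO₂, humidified and at ambient concentration, each line under each cabinet's own conditions. I need unlabelled controls and unshaded freeze-clamps from ten seconds to an hour. Cold leaves may label slowly, so I must see a real plateau and well-labelled S7P before calling any SBP inactive.

From isotopologues corrected for natural abundance, I'll get f, the share of molecules carrying any label, and compare it with enrichment relative to well-labelled intermediates. Then I'll multiply each group's ratio by f_SBP/f_S7P. Both versions go to my supervisor, because I'm assuming that everything active labels and nothing else does.

Meanwhile, I'll see whether the cool-grown dent still stands out with the SBP column deleted. For now the ratio is unvalidated, and even a corrected one can only hint at enzyme balance.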